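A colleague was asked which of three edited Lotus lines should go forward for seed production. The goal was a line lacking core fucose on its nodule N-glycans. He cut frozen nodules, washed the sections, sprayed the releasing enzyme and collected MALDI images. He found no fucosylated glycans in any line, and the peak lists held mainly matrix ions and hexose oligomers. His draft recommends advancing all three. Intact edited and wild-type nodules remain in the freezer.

Advancing these lines would treat a probable preparation failure as successful editing. A plant lacking core fucose should still show other N-glycans, and these sections show essentially none. Fresh-frozen nodule sections can be blank whatever their genotype, possibly because glycoproteins are washed out or their glycans become inaccessible. The decision should wait for fixed, paraffin-embedded material.

He should place spare nodules, including wild type, in 10% formalin for 24 hours, followed by cold running water for 30 minutes. Dehydration begins with 70% and 80% ethanol for one hour apiece. It continues through 95% ethanol and absolute ethanol into xylene and 60°C paraffin, each used for a 60-minute bath and a 90-minute bath. He should embed the nodules and mount 7 µm sections of every genotype on one indium tin oxide slide.

That slide needs one hour at 60°C, xylene twice for three minutes, and rehydration through graded ethanol to water. After steaming for 30 minutes in citraconic buffer near pH 3, it must dry in a desiccator with no water exchange, preserving the acidity for PNGase H+. PNGase F cannot substitute, because it misses core α1,3-fucosylated glycans.

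He should spray 15 passes of enzyme at about 100 U/mL and 25 µL/min, then digest for two hours at 37°C in a humid chamber. CHCA follows, at 7 mg/mL in 50% acetonitrile with 0.1% trifluoroacetic acid, before high-resolution positive-mode imaging at 50 µm. Annotations should be sodium adducts within 3 ppm, excluding hexose oligomers, sialylated matches and off-tissue signals.

Evidence for this preparation is modest and other groups' findings vary, so he should pilot it on wild type. That section must show xylosylated and core-fucosylated glycans with signal-free cracks. Otherwise, fixation, retrieval and acidity need checking. A line becomes a candidate only when it retains other N-glycans but lacks the fucosylated ones seen in the neighboring control.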